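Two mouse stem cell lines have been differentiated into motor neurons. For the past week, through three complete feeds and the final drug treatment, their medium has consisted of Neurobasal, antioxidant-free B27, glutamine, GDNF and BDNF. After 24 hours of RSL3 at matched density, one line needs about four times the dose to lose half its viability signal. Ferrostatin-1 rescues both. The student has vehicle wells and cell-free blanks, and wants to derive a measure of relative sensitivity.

Most people would normalize to vehicle and compare EC50s, which is correct here. Each reading equals background plus a constant times the number of living cells. Subtraction removes the background and division cancels the constant, giving percent viability = 100 × (treated − blank) / (vehicle − blank).

Survival also reflects any protection from the medium. Added thiols such as β-mercaptoethanol can blunt RSL3, although findings vary between labs, so test with and without them whenever a recipe includes them. This recipe includes none. Fit both curves and report the EC50 ratio.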